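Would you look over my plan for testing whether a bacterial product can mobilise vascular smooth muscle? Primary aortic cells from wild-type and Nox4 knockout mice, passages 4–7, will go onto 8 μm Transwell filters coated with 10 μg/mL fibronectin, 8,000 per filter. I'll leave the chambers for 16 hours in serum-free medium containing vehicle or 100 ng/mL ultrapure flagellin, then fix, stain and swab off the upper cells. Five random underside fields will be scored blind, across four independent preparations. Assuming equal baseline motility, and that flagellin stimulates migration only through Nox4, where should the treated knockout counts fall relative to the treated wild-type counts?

I picture a freshly trypsinised cell landing on the filter. It attaches to fibronectin within an hour or two, spreads, and then has most of the night to find a pore and squeeze through. Flagellin signalling through TLR5 can begin within minutes. In a wild-type cell, Nox4-derived oxidants would then promote the adhesion turnover needed for movement, while the knockout carries on at its basal pace. Even if signalling fades or flagellin equilibrates across the filter, earlier crossings still count, and increased random motility is enough to raise the total.

Would that cell still be healthy after 16 hours without serum? Aortic smooth muscle cells on fibronectin normally tolerate a day or more of serum withdrawal, becoming quiescent while remaining motile. Explaining a substantial difference in counts would take substantial selective death or detachment, which seems unlikely here. The same conditions leave little room for proliferation to inflate either count.

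I also wonder whether 16 hours lets the slower cells catch up. That would erase the difference only if most unstimulated cells crossed anyway. Without serum or a growth factor, I would expect a minority to do so. On a standard 24-well insert, 8,000 cells give roughly 240 per square millimetre, so crowding should be slight and the underside readily countable. Your vehicle filters will show how much headroom remains.

Under your assumptions, I expect the treated knockout counts to fall below the treated wild-type counts, at about the level of the vehicle controls for both genotypes. They should not fall to zero, because basal migration is intact. If flagellin doubled wild-type migration, for example, treated knockouts would give about half the treated wild-type count. The plan is sound as written, and the result to look for is a rise over vehicle in wild-type cells that is absent in knockouts.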